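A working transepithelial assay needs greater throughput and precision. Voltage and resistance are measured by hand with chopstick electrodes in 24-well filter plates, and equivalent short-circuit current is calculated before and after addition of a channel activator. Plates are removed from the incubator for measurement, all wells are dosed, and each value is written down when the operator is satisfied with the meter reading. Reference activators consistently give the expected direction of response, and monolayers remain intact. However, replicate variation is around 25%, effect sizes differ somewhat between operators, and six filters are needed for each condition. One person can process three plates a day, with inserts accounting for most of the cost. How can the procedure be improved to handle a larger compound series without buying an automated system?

I would first standardise temperature, timing and electrode position. Plates cool and lose CO₂ on the bench, and dosing everything together before waiting for a satisfactory reading samples each well at a different point in its response.

1. Work on a 37 °C warming block in HEPES-buffered solution, equilibrating for 20 to 30 minutes. If the response needs bicarbonate, retain it and use a gassed cover.
2. Run one reference time course to find the plateau. Then dose and read in the same order at fixed intervals, perhaps 20 seconds per well, using prewarmed additions.
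3. Replace operator judgement with a rule, such as recording five seconds after immersion. Log directly to a computer if the meter allows.
4. Fix electrode depth and angle with a simple jig. Equilibrate the electrodes in assay buffer, and check voltage offset and blank resistance before and after each plate, since a 0.5 mV drift is 25% of a 2 mV signal. Rinse between compounds.
5. Calculate each filter's change from its own baseline. Include two or three wells each of vehicle and reference activator per plate, vary their positions, and express results relative to the reference.

Before scaling up, have two operators run plates of vehicle and reference, rereading several wells at baseline after repositioning the electrodes. Scatter within a well indicates measurement error, and if it persists, an EndOhm-type chamber is more reproducible, though slower. Consistent differences between wells point instead to seeding, feeding or edge evaporation.

Reducing variation from 25% to 15% would give three filters slightly better precision than six provide now, doubling the conditions tested for the same number of sample inserts. Screen at one concentration in duplicate, which fits nine or ten compounds per plate, and confirm hits on a separate culture batch. Where responses are sustained, use cumulative additions with a matched vehicle control to obtain a whole concentration-response curve from each filter.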